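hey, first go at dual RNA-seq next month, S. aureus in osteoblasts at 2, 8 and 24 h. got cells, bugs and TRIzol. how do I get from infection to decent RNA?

I'd lyse the infected monolayer directly in TRIzol, bead beat it, and extract host and bacterial RNA together. TRIzol alone won't open S. aureus efficiently, and bacterial RNA will often be around 1% of the total or less, so pilot all three time points first.

Start with 2 to 5 million osteoblasts per sample and washed, mid-log bacteria at an MOI of 10 to 50, choosing the highest that leaves healthy cells at 24 h. Infect for an hour, wash, and kill extracellular bacteria with 100 µg/ml gentamicin for an hour, then wash and maintain at the lowest dose that keeps plated supernatants clear. Gentamicin slowly enters cells and may stress the bacteria inside. How much this matters in osteoblasts is uncertain, so compare 24 h CFU at the usual 10 to 20 µg/ml and a lower dose in your pilot. Lysostaphin (10 µg/ml for 15 minutes) helps remove attached bacteria whose RNA would otherwise carry over. Define time zero consistently, and collect at least three independent infections, with matched uninfected cells, the inoculum and parallel CFU wells.

At harvest, rinse once quickly and add 1 ml TRIzol per 10 cm². Beat in screw-cap tubes with 0.1 mm zirconia/silica beads, about three 40-second bursts at 6 m/s, cooling on ice between them. You can hold lysates at −80 °C and extract them in balanced batches. Add 0.2 ml chloroform per ml, spin at 12,000 g for 15 minutes at 4 °C, and put the aqueous phase through a column, using the small RNA protocol if you want those too. Treat with DNase.

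Aim for a RIN above 8, but that mostly reflects the host, so also check a bacterial transcript such as gyrB by RT-qPCR, with a no-RT control. Ask for stranded libraries with both host and bacterial rRNA depletion, since poly(A) selection loses bacterial messages.

Sequence the pilot shallowly and work out the depth needed for at least a million bacterial non-rRNA reads, ideally 3 to 5 million. If that's unaffordable, sort infected cells using a fluorescent strain, or selectively lyse host cells and pellet the bacteria from a parallel sample. Both need RNA stabilisation, because handling shifts expression.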